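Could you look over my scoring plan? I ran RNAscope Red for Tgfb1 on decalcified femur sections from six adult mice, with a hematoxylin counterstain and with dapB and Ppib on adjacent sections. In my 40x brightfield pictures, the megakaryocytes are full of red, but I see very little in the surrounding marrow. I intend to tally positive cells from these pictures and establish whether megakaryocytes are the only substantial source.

Reimage those slides through a TRITC/Cy3 filter before you score any cell as negative. Small marrow cells are mostly nucleus, and their tightly packed hematoxylin staining covers red dots. Megakaryocytes stay conspicuous, so your tally would probably make expression look too restricted. The red deposit is already fluorescent, and a widefield microscope will do.

1. Capture each field in both modes. Expose for weak dots, adding a shorter exposure if megakaryocytes saturate.

2. Photograph dapB at the same settings, and choose intensity, size and dot-count cutoffs that fewer than 1% of its cells pass. Check Ppib for RNA preservation.

3. Identify cells in brightfield and count their dots on the fluorescence overlay. Leave dots on shared borders unassigned. Distrust diffuse signal or anything that also glows green, since bone and red cells autofluoresce.

4. For each cell class, divide the number positive only in fluorescence by all fluorescence positives. This measures your undercount, for which the existing evidence is only qualitative.

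Check that modest cutoff changes leave your conclusion intact, and report signal strength separately from percent positive.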